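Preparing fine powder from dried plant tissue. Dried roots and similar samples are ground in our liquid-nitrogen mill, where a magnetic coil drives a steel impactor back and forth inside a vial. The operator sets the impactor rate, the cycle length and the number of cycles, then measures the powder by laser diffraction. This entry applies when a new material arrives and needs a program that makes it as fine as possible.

Each size reading reflects both the number of blows and their effectiveness, so the fastest setting can give powder twice as coarse as an intermediate one.

1. Grind equal loads at 8, 10, 12 and 15 per second, each for four 3-minute cycles, so that only rate differs.
2. Select the rate giving the smallest surface-weighted mean diameter, and confirm it on fresh loads, because evidence across materials is thin.
3. Only then adjust duration, keeping the shortest time at which size levels off. Extra minutes are unlikely to rescue an excessive rate.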